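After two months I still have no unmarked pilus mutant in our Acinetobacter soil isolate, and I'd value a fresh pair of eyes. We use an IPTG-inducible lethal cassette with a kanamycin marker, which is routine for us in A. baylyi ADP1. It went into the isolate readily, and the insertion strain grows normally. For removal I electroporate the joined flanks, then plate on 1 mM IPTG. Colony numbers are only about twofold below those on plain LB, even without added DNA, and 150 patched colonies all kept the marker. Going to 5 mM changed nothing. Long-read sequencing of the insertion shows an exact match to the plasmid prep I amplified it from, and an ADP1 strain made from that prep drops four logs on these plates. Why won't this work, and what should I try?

The counterselection isn't working in this host. Your sequence and ADP1 control largely clear the cassette and plates, but an intact cassette can fail completely even in a close relative. With only twofold killing, rare recombinants are buried among unedited cells.

1. Most likely, the isolate makes too little toxin, through weak promoter activity, excessive repression or poor IPTG accumulation. Replace the toxin with GFP and compare induction in both hosts, or use RT-qPCR on your existing strains. Weak expression calls for another promoter and inducer, or a different repressor variant. Compare any available versions in the isolate itself, since they may look identical in ADP1.
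2. The isolate may tolerate the toxin, perhaps through a resident antitoxin. Good induction without killing points here, and you'd need a different lethal gene.
3. Less likely, the cassette is poorly expressed at the pilus locus. Good killing at a second site would point here.

I'd switch systems now. Spot dilutions of the wild type on azidothymidine, starting around 200 µg/mL, to see whether tdk selection is feasible, or try sacB with 10% sucrose on salt-free LB at 25 to 30 °C. Require three to four logs of marker-dependent killing at your locus before attempting removal.

Delivery may be a second obstacle. Linear DNA often recombines poorly after electroporation, and if your first step relied on natural uptake, disrupting type IV pili may have abolished it. Conjugate a suicide plasmid carrying 1 kb flanks and a different resistance marker into your insertion strain, select integrants, then counterselect. Kanamycin sensitivity gives you an easy screen before PCR.

If a short scar is acceptable, an FRT-flanked marker and Flp avoid counterselection altogether.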